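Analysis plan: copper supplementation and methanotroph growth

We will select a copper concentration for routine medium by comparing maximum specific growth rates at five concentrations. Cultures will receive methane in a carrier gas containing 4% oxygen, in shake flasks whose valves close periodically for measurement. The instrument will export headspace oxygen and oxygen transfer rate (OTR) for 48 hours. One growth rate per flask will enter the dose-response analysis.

Each rate will be the slope of ln(OTR) against time, using only the early linear interval. We will shorten that interval if its residuals curve. At this oxygen level we expect a shoulder lasting hours, so fitting up to the plateau would underestimate rates and could distort the copper ranking. Headspace oxygen drops within closures and as respiration builds, shrinking the driving force for transfer. Because its role in the rounding is probable but unconfirmed, we will display raw oxygen beside every fit. Rounding alone will not count as evidence of copper deficiency.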